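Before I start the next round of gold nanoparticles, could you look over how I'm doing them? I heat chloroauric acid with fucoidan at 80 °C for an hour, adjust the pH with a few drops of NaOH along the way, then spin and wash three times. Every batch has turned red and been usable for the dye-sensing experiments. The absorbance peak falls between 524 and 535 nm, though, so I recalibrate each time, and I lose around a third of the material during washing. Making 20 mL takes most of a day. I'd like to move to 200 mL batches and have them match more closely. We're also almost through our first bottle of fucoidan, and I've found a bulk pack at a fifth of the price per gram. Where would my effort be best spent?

Put your effort into pH control, the likeliest source of variation. Measure it in a good batch, then add a fixed NaOH dose at the same point every time, keeping heating and stirring constant.

Fucoidan is both your reducer and stabilizer, and it varies between sources, so test a sample of the bulk lot alongside your remaining stock at 20 mL before buying. Get lot-specific fucose and sulfate analyses for both, since powder sold as fucoidan can be mostly other carbohydrates that could also give red gold. If it checks out and performs well, buy enough for the project.

Then scale through 100 mL to 200 mL, preheating the fucoidan solution and timing from when the mixture reaches 80 °C. One large batch also means fewer recalibrations.

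For washing, try two spins in low-binding tubes, checking that sensing is unaffected. Red supernatant calls for longer spins, while a stubborn pellet calls for gentler ones.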